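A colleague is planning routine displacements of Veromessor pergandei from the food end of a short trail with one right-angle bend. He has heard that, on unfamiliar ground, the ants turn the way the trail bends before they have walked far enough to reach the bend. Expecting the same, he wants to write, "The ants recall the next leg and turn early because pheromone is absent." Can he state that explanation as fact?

No, both halves of the sentence go too far. He can say plainly that path integration, the ant's running estimate of position, triggers the switch, and that it requires neither pheromone nor a view of the bend. Absent pheromone is the likely cause of its coming early, but the unfamiliar surroundings may contribute. Recall is only a possibility, since a turn of fixed size made to find the trail could produce a similar path.

He should record beyond the second turn and confirm that headings between the turns cluster around the inner leg's bearing. To argue for memory, he would also need about 15 nestmates each from a straight route and two with distinctly different bends, all tested at one site. Headings that shift with the inner leg would support retracing, and a constant turn would not.

For the planned design, his explanation should read, "The switch is triggered by path integration. It probably comes early because pheromone is missing, although unfamiliar surroundings may play a part, and it may reflect recall of the next leg or a fixed-size turn."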